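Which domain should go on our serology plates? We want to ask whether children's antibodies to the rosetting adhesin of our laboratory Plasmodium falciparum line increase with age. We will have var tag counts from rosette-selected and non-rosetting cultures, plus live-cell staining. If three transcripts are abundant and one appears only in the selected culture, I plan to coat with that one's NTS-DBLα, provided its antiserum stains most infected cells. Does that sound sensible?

Establish function first, or your survey may measure antibodies to the wrong protein. An exclusive variant can stain on nearly all mature infected cells while the adhesin is another that the non-rosetting culture also transcribes weakly.

Make NTS-DBLα and IgG for every abundant, enriched candidate. Test binding to uninfected erythrocytes by flow cytometry, using 100 µg/ml protein for one hour on ice, domain-specific IgG for detection, and known binding and non-binding controls. Compare rosette disruption at 0.1–100 µg/ml IgG for one hour at 37°C, including irrelevant and non-immune IgG.

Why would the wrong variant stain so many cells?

The cause is unsettled, and the effect is known from one cultured line. The same cells may display both variants, so that selection enriches them together. Cross-reactivity is less likely but has not been excluded. Either way, staining does not demonstrate adhesion.

Coat your plates with the domain that binds erythrocytes, ideally one whose antibody also disrupts rosettes. Keep a binder even if its antibody fails to block, and include both if two bind.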